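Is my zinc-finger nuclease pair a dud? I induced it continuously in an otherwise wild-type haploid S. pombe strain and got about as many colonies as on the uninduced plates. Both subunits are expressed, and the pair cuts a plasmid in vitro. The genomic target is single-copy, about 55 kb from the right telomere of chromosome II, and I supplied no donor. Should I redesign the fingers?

Calling it a dud could mean discarding an efficient nuclease. If nothing essential lies beyond your target, cells can lose the tip, degrade roughly 20 kb inward to a repeat, and recombine to gain a new end. Nearly all may survive, even with unique sequence at the cut. Check your locus by qPCR across the site during the first hours of induction, normalized to an uncut locus. For a killing assay, move the target to lys1, with essential genes on both sides and no nearby flanking direct repeats, and compare active with dead enzyme.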